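The membrane step in CLIP is there to separate protein-linked RNA from loose RNA. I read that some nitrocellulose also keeps RNA from cells that were never crosslinked, so binding looks greater than it is. The mechanism is unknown. What I take from it is that a support can retain things unasked.

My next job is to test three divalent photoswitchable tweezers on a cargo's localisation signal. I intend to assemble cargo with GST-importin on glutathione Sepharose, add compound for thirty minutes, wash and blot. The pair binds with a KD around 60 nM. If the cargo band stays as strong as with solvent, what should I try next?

I would also be trusting a solid to hold only its intended catch, although abundant weak contacts can trap other solutes. My resin is the counterpart of that membrane, though the chemistry may differ. If it takes up tweezer, cargo stays bound and I wrongly write off an inhibitor.

These compounds can bind glutathione Sepharose, so I should leave the beads for anisotropy. Separately, tweezers may fail to displace a tight complex, so I must reverse my order too. I'll preincubate 50 nM Cy5-labelled signal peptide with 20 µM compound, then titrate importin without diluting either. A real inhibitor should raise the apparent KD above the solvent value, possibly tenfold or more.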